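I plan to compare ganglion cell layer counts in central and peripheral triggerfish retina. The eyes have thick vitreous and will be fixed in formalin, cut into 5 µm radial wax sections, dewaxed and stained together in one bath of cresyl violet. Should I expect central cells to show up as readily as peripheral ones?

Variation between dye batches is the usual worry, but your single bath removes it.

More interesting is the dense material adjoining your target, since a reagent that must cross such material can leave the target underreported. Coarse cellulose, for instance, yields too little glucose on analysis, probably because acid enters its packed grains slowly.

That requires the obstacle to lie between reagent and target. In whole-mounts it does: vitreous clinging along the central meridian weakens staining, and probably makes a continuous streak look patchy and two to three times too low at its peak, with normal peripheral counts.

Your sections, however, present the cells directly to the dye at a cut face. Any vitreous lies beside them on the slide and covers nothing. Expect central and peripheral cells to be comparably visible, and stain and count by your usual section protocol, with no extra vitreous removal.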